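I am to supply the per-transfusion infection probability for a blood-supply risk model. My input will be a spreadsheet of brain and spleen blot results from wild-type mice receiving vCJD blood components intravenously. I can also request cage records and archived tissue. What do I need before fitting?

Those blots would bias my probability downward. They miss over half of sick recipients, and at least some of those carry prions. I need cord PrP staining for spinal-only cases, plus clinical records and blinded brain and cord histology for those that never stain. That must cover healthy survivors and equally old controls given uninfected blood. Whether people develop these forms is unknown, which I will state. I'll request the material first, then run the model with and without spinal-only, symptom-free and suspected cases.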